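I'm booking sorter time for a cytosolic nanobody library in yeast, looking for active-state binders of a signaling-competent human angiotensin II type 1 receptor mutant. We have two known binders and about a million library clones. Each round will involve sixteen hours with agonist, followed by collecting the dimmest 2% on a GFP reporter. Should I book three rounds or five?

Both schedules assume that a binder's location tells you its effect on the whole cell. Over many hours, though, a stabilizer can increase the supply of working target enough to outweigh any obstruction. Your best binders may be bright, in which case each round would remove more of them.

Active-state nanobodies can boost this receptor's response twofold to over tenfold with no basal increase, probably by escorting it to the surface. Some other receptor-nanobody pairs show inhibition, so book a calibration first.

Titrate agonist with both known binders and an irrelevant nanobody in the library vector. Calculate background-subtracted binder-to-control ratios at zero and maximal agonist. If enhancement holds, book a bright sort with agonist, loose enough to retain twofold enhancers, then a sort without agonist keeping baseline cells. This scheme is untested on libraries, so let observed enrichment decide further rounds.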